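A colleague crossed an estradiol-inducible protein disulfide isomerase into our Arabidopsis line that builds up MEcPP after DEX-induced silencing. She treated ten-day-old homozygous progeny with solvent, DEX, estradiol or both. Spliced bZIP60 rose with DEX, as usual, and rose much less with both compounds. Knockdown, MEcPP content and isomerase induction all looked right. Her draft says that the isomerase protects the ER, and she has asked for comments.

Data like these arise when one addition does two things: every seedling that makes extra isomerase has also been exposed to a steroid. Estradiol can lower MEcPP-driven bZIP60 splicing in plants lacking any XVE construct. Knockdown and MEcPP can remain normal while this happens, so her checks cannot distinguish the explanations.

What she needs most is the original silencing line treated with DEX plus estradiol. I would repeat the experiment with both lines side by side, each receiving DEX with either estradiol or its solvent at matched doses and times. The unstressed groups can make room, since the DEX response is already established.

For each sample, she should subtract the spliced bZIP60 Ct from the reference Ct. Within each line, she should take the estradiol mean minus the solvent mean, then subtract the parent's change from the cross's change. That is the isomerase's log2 effect, tested as the genotype × estradiol interaction and reported with a confidence interval.

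The suppression is sparsely documented, and her parental samples will show its size here. If both lines fall alike, the claim of protection is unsupported.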